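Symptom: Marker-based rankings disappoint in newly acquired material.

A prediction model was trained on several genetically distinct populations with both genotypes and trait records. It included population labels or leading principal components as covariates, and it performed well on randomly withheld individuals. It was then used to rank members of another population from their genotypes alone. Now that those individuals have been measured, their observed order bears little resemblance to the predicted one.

Possible cause: Fixed structure covariates can harm ranking inside a population that contributed no training records. A population factor usually costs some accuracy, plausibly because differences between populations help estimate allele effects. Principal components (PCs) are often harmless, but their unshrunk slopes occasionally extrapolate disastrously. Random validation misses both problems because every tested population also appears in training.

Remedy:

1. Remove trial and block effects while preserving genetic differences among populations.
2. Refit genomic BLUP as y = μ + u + e, where Var(u) = Gσ² and the relationship matrix G spans old and new material. Fix only the intercept, and rank on predicted u.
3. Compare specifications by excluding one whole population at a time and correlating predictions with phenotypes inside it. Examine the worst loss alongside the average, and restore covariates only if they help consistently.

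If the problem persists: Subtract the leading PCs' contribution from G. A target with few remaining links to training may be hard to predict under any specification.

Experience differs among laboratories, so confirm this diagnosis with step 3.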